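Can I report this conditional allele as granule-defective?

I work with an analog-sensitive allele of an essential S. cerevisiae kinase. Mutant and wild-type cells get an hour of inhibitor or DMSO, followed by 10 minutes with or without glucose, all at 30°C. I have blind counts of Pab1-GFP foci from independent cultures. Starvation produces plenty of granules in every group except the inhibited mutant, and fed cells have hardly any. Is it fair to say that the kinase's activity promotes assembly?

Your hour of inactivation takes place at 30°C, an ordinary growth temperature, so the straightforward interpretation holds. Had you spent that hour at 37°C, as people often do with temperature-sensitive alleles, the heat could have impaired granule formation by itself. You switch the kinase off chemically, and your drug-treated wild type shows that cells remain able to respond after the pretreatment.

Keep the protocol and analyze the counts you have. Within each replicate, take the percentage of cells with foci after starvation and subtract the matching percentage in glucose. Then work out how much the inhibitor lowers this value relative to DMSO in each strain. Test whether the reduction is greater in the mutant using a genotype-by-inhibitor interaction, accounting for samples split from the same culture. Plot the individual replicates for all four groups.

If that analysis supports the pattern you describe, report that kinase activity promotes granule formation at 10 minutes of glucose withdrawal. The effect could be indirect, and one time point cannot distinguish delayed assembly from a complete block.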